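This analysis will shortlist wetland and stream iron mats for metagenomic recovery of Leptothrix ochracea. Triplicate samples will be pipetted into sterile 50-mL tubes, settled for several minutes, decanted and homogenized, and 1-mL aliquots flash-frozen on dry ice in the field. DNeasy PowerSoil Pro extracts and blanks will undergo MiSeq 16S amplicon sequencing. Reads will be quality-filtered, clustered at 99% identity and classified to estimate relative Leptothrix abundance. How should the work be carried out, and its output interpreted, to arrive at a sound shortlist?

Proceed as planned and shortlist mats with consistently high Leptothrix abundance across triplicates, favouring those dominated by one cluster that matches L. ochracea and is negligible in blanks. A larger share should give better genome coverage, and fewer close relatives should ease assembly.

Freezing may rupture some cells, but it would change the ranking only if their DNA were lost unevenly among mats. Here, decanting precedes freezing, so released DNA stays in the aliquot and is recovered by extracting it whole. Every sample is treated alike, and bead beating is far harsher than one freeze. The percentages can therefore be used to rank mats and roughly budget sequencing depth.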